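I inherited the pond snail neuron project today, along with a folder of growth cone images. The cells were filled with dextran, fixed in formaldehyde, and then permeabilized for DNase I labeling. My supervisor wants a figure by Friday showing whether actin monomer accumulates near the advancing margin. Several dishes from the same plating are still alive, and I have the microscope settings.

I could just divide the channels, but I would be counting mitochondria and pointed ends as monomer. Those should stay behind when soluble actin leaves, so I need the spare dishes. I'll extract them alive for four minutes in 1% Triton cytoskeleton buffer with phalloidin and taxol, matched to their medium's osmolarity, then rinse, fix, and label identically. For margin and center separately, I'll plot mean extracted DNase I over mean fixed-first DNase I. If the center keeps proportionally more, my gradient is probably conservative. If the margin does, the accumulation might be spurious.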